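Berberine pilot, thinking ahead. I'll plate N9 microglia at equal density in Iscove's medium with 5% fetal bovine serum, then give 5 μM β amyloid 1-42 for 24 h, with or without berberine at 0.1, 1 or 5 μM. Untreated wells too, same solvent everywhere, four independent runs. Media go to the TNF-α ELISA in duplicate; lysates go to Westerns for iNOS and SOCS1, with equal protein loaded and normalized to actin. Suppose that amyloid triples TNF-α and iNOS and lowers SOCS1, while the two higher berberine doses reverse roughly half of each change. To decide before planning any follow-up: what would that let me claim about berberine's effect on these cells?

Let's start with what these assays rely on. Measuring cytokine per well works for cultures with similar numbers of healthy cells, and actin normalization assumes that actin remains a steady share of protein. N9 cells are adherent, dividing, macrophage-like cells, so they suit both methods unless treatment substantially damages them.

Could berberine do that? It accumulates in mitochondria and can slow growth, and fewer cells would mean less TNF-α. Reversing half of a tripling takes us from 3 to 2, so we would need to lose about a third of the cells. That is unlikely at 1 μM over 24 hours, and overt toxicity is more usually a concern at tens of micromolar. Cell loss also would not explain iNOS falling per unit protein while SOCS1 rises. General failure of protein synthesis should lower a short-lived protein like SOCS1, and toxicity should worsen between 1 and 5 μM, whereas our effects are similar. Protein yield per well gives us a free check.

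Could its yellow colour or fluorescence distort the ELISA? We wash the medium away before developing the plate, so very little should remain to interfere.

We could claim that 1 and 5 μM berberine partly suppress amyloid-induced inflammatory activation in N9 cells, roughly halving the increases in TNF-α and iNOS and partly restoring SOCS1. We could not yet say that SOCS1 causes the protection, or that it extends to primary microglia. SOCS1 knockdown would be the logical follow-up.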